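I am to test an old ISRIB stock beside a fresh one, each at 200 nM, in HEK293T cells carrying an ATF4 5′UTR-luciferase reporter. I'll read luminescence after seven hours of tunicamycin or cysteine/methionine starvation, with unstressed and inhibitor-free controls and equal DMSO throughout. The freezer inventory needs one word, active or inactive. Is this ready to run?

Solvent effects are the obvious worry, but every well gets the same DMSO.

What makes me pause is that one indirect readout is serving under two conditions. A proxy can follow its target in one and stray in the other, which matters whenever I use it to say how much target remains. Under this starvation, ISRIB can flatten the reporter while only partly lowering ATF4 protein, perhaps because the reporter rises so little to begin with.

But am I saying how much remains? I only need to know whether the stock works. An active compound is active whether or not some ATF4 survives, and the tunicamycin wells will show that clearly. The discrepancy may well occur, but it can't change my inventory entry. I'll run the plate as written.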